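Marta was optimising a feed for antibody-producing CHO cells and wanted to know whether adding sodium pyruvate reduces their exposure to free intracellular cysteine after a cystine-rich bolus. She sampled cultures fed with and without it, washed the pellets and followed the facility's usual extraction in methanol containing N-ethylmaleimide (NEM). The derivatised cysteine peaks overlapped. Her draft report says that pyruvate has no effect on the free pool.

That conclusion does not follow. As NEM consumes cysteine, the reversible pyruvate adduct releases more, so overlapping peaks can conceal substantial sequestration.

Marta should repeat the harvest with plain 80% methanol and quantify 1DC and 3GC, stable products of cysteine's reaction with triose phosphates inside cells, against labelled standards. If both fall while the pyruvate adduct 2MTDC rises, with triose phosphates and conjugate export steady, sequestration is supported. These markers give only relative, time-accumulated comparisons. Their support comes from cancer lines, so she should first verify a cystine dose response in CHO cells.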